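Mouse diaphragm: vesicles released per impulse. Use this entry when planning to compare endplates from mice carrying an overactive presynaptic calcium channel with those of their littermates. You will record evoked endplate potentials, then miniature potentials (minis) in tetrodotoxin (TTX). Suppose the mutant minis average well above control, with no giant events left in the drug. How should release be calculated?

1. Overlay the genotypes' mini histograms. At fly larval junctions overexpressing a gain-of-function calcium channel, minis can stay enlarged in TTX, possibly because they contain several vesicles. In mice this is only a risk, but dividing by such minis would undercount release.
2. If the enlargement holds, record a few preparations per genotype without TTX, lowering calcium until most stimuli fail. Most successes should then be single vesicles. This check is workable, though not a proven improvement.
3. Plot the amplitudes and read quantal size, q, from the first peak above the failures. If it is unclear, aim for 80% failures and 100 successes.
4. Calculate ln(trials/failures) for a count independent of minis. It assumes Poisson release and holds only at that calcium.
5. Choose the denominator. If the peak matches the enlarged minis, keep the mean mini. If none resolves, report only evoked amplitudes and failure rates. If it is normal and below the mean mini, try evoked response/q at working calcium, corrected for nonlinear summation.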